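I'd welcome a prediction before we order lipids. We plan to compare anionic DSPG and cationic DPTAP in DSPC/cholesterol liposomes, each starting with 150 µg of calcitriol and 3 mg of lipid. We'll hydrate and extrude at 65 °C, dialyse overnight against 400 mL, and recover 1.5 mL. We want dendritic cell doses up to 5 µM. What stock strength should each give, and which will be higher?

Most people would first worry about forcing a stiff lipid through the extruder, but 65 °C is comfortably above DSPC's transition temperature.

Notice instead that you are varying a carrier's surface while keeping its core the same. If the core is what turns a passenger away, every variant will lose it during purification, however lipophilic it is.

Your shared core is mostly saturated DSPC, and tight packing probably keeps calcitriol out of it, although that explanation is untested. The size of the loss is simply a known property of this formulation: about 2% remains, with either charged lipid. Expect both stocks to be around 5 µM, where complete loading would give 240 µM. Any ranking could easily be batch noise, and your top dose would require essentially undiluted liposomes.

Order DOPC as the main phospholipid. It brings retention to about 60% with either DSPG or DPTAP, so both stocks should be near 145 µM, and 5 µM becomes roughly a 1:29 dilution. Size and zeta potential change little, which preserves your charge comparison but means that neither can verify loading. These percentages rest on limited evidence, so keep a sample before extrusion and another after dialysis, and determine drug and lipid by reversed-phase chromatography, correcting for volume. Dose each batch by its own content, alongside empty vesicles of matching charge and lipid concentration.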